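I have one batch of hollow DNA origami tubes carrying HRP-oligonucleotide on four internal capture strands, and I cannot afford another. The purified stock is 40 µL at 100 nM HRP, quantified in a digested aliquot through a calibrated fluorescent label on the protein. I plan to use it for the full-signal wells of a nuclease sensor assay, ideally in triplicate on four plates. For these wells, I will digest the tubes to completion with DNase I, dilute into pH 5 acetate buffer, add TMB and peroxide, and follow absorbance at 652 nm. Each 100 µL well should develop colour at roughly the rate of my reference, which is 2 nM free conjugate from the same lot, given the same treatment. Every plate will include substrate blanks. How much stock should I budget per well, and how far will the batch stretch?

Matching 2 nM in 100 µL takes 0.2 pmol of HRP, which is 2 µL of my stock. That holds provided a molecule released from a tube works about as fast as a molecule of reference conjugate.

With intact tubes I couldn't assume so. A dense, negatively charged DNA wall could alter the local pH, attract or hinder TMB, and shift the apparent activity either way. But these wells get complete digestion before they see substrate, so the wall will be gone. What remains is HRP with a short oligonucleotide stub, which is also what DNase makes of my reference. Both come from one lot, so any activity lost during conjugation is shared, as are the effects of the digestion buffer and the move to pH 5.

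Empty capture strands would matter if I had counted tubes and multiplied by four. My 100 nM comes from the label on the protein, though, so occupancy is already accounted for. I also measured it after digestion, which removes the worry about neighbouring labels quenching one another inside a tube.

The digested DNA is one remaining difference. At full occupancy, each well gets about 0.5 nM of tubes. Assuming an ordinary M13 scaffold plus staples, that is around 7 µM of nucleotides, or twice that at half occupancy. Those will be dispersed short fragments facing TMB that is typically at hundreds of micromolar, so I expect little effect on either the enzyme or the blue product. The fluorescent label would count inactive HRP too, but nothing here points to damage during loading, and I only need a rough match.

I'm fairly confident the simple calculation stands, so I'll budget 2 µL of original stock per well, a fiftyfold final dilution including the digestion and substrate volumes. Triplicates on four plates use 24 µL, and the substrate blanks use none. Preparing 6.6 µL per plate to cover pipetting brings that to about 26 µL and leaves nearly 14 µL. The batch holds twenty wells on paper and about eighteen in practice, enough for my four plates and up to two more.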